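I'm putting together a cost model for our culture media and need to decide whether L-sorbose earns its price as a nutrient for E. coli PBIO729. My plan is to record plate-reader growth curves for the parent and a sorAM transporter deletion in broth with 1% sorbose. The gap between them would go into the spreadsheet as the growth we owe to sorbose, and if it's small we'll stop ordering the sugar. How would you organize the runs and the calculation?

Make your non-using control by deleting the reductase gene sorE. The sorAM mutant still grows on 1% sorbose and keeps its benefit in broth, so your subtraction could lead you to cancel a useful ingredient. If other phosphotransferase systems are bringing the sugar in, that would explain it, but you can choose the control without tracing the route.

1. Delete sorE in frame, and confirm that supplying the gene again restores sorbose growth. The deletion stops sorbose use while sparing growth on glucose and in LB.

2. Inoculate washed parent and mutant cells into minimal medium containing 1% sorbose, glucose or no carbon. Allow about 72 hours so that slow growth has time to show.

3. Grow replicate cultures of each strain in your broth with and without 1% sorbose, using matched inocula and the same recording period.

4. Subtract the blanks and calculate, for each strain, Q = area under the curve with sorbose ÷ area without sorbose. A value clearly above one points to use, and a value clearly below one shows inhibition.

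5. Expect Q to fall below one for the sorE mutant, which grows worse when 1% sorbose is present. Its gap from the parent therefore overstates the nutritional benefit, even if the strains match perfectly in plain broth.

6. Try lower concentrations, repeating the checks at each, in case one helps the parent and leaves the mutant unharmed. Any estimate you get that way belongs to that concentration. Wherever inhibition remains, describe the gap as lost nutrition plus sorbose sensitivity.

7. For the purchasing question, calculate the parent's own gain in yield when sorbose is added, and divide the cost of the sugar by that gain.

Enter that cost per unit of extra growth in your spreadsheet, and keep ordering sorbose if it beats your alternative supplement.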